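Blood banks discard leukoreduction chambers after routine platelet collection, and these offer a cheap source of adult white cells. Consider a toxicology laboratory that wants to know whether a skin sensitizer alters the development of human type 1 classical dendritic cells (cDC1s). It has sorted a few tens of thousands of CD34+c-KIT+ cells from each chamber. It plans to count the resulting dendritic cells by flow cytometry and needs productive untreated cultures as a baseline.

The customary scheme expands progenitors in cytokines and then differentiates them on OP9 mixed with OP9-hDLL1. It was developed for cord or mobilized blood, however, and non-mobilized progenitors may stall without feeders and yield little on OP9 alone.

Seed them directly onto human bone marrow mesenchymal stromal cells (MSCs) and OP9-hDLL1, irradiated at 16 and 30 Gy respectively. Plate 2,250 MSCs and 750 OP9-hDLL1 cells per round-bottom 96-well in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. A day later, rinse and add 1,000 progenitors with FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Renew half the medium and cytokines weekly, and count CLEC9A+IRF8+SIRPα− cells between days 14 and 21.

Growth is typically about a hundredfold. The MSCs give some ten times more live cells than parental OP9, and more of them are cDC1-like. Support is limited and experience differs between laboratories, so test both feeder mixtures on chamber-derived cells before starting exposures.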